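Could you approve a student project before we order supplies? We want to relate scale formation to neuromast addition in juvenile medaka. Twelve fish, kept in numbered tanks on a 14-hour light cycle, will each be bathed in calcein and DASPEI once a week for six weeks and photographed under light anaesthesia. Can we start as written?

I'd change one thing. You are reusing both the animals and the stains, so time and prior exposure rise together. Should staining become less dependable with use, the record will show a biological change that never occurred.

That is reported for repeated DASPEI in sticklebacks, although weekly calcein works well there. The cause is unknown and labs' experiences are mixed, so I can only suspect it in medaka. It would make new neuromasts seem to lag behind the scales.

Keep your twelve on calcein alone. Chart neuromasts in additional fish, each given calcein, then DASPEI a day or two later, and imaged just once. The stickleback dose, 0.025% DASPEI for 15 minutes, is a starting point. Before relying on restaining, put a few medaka through all six rounds and see whether they show as many neuromasts as previously unstained siblings at the same stage.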